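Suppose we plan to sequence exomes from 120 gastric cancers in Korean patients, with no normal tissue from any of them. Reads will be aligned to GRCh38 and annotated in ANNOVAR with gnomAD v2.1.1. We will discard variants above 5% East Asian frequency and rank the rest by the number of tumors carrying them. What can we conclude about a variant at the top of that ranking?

Tumor DNA carries both inherited and acquired variants. Under Hardy–Weinberg proportions, an inherited allele of frequency p has N[1 − (1 − p)²] expected carriers among N patients. For p = 0.2 and N = 120, that is about 43.

The filter, however, tests the annotated frequency, which need not equal p. On GRCh38, older gnomAD annotations can miss very common alleles, perhaps through liftover. A blank never exceeds 5%, so those carriers would all appear to share a cancer mutation.

A blank puts no bound on p, since the allele may be uncovered, uncalled or represented differently. We therefore normalize the calls and define F as the highest ancestry-matched frequency across gnomAD v4.0 or later exomes and genomes, ExAC, 1000 Genomes and KOVA 2. If all are blank, F stays unknown.

Filter when F > 0.05, protecting known somatic hotspots. Since databases can also list artifacts, a high F does not prove germline origin, so tag removals and keep their records. Rebuild the ranking this way, and look up its leaders in KRGDB before interpreting them.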